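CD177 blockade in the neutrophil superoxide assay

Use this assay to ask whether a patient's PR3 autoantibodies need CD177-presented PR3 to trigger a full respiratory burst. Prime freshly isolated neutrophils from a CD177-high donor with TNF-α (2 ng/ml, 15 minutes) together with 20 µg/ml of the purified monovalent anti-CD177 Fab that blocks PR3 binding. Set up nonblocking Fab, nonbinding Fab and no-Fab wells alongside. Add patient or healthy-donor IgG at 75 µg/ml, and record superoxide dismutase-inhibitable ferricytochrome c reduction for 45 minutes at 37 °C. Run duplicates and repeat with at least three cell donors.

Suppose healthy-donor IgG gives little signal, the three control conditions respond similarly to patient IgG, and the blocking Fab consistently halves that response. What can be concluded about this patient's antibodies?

The signal begins with living, primed neutrophils, so cell death could lower it without specific blockade. Explaining the result would require roughly half the responding cells to be disabled within an hour. That is implausible for a purified monovalent Fab on fresh cells, particularly when a nonblocking Fab against the same receptor leaves the response intact.

Patient IgG then binds surface PR3 and engages Fc receptors, activating the oxidase. The Fab removes CD177-presented PR3 but leaves PR3 attached to the membrane by other means, which could support the remaining response.

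The resulting superoxide can stay inside the cell, dismutate to peroxide or reduce cytochrome c. Only the last fraction is counted, with superoxide dismutase establishing its identity. These losses should be similar across wells, and one Fab at roughly 0.4 µM has no evident means of diverting half the superoxide.

The halving therefore indicates that this patient's antibodies need CD177-presented PR3 for a full respiratory burst in primed, CD177-high neutrophils. About half the response is sensitive to blockade under these conditions. The remainder could reflect incomplete displacement or CD177-independent activation, so an absolute requirement for CD177 has not been shown.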